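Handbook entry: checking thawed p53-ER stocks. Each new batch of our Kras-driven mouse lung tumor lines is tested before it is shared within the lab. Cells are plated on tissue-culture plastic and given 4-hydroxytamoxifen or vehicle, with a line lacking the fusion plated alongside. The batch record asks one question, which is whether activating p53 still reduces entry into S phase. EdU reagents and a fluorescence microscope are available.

Culture format matters when asking whether p53 would kill cells in a tumor, because plastic can hide apoptosis that appears in 3D Matrigel. Labs differ on that effect, so anyone studying death should check both formats in their own lines. This record asks only about arrest, which monolayers detect adequately. Use the ordinary plates.

1. Seed replicate wells sparsely, because crowding would slow the controls and shrink the difference.
2. Apply 100 nM 4-hydroxytamoxifen or vehicle for 72 hours, replacing it daily to keep exposure steady.
3. Handle the fusion-negative line identically, so that any effect of the drug itself is visible.
4. Pulse all wells with EdU for the same duration, since longer pulses label more cells.
5. Fix, detect EdU and counterstain nuclei. Divide labeled nuclei by total nuclei to allow for differing cell numbers.
6. Pass the batch if labeling clearly falls relative to vehicle only in fusion-bearing cells. Write "arrest confirmed," since this test makes no claim about killing.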